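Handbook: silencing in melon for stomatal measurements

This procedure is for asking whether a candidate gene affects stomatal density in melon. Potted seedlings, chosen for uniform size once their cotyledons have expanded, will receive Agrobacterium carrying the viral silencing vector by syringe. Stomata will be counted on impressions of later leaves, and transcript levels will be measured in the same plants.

1. Confirm the delivery route. Dense suspensions reduce silencing when germinated bottle gourd seeds are soaked for a day, which calls for OD600 0.4. These are growing plants treated by syringe, so that adjustment doesn't apply.
2. Prepare candidate, empty-vector and phytoene desaturase suspensions at matching densities, so that bacterial load doesn't confound the comparison.
3. Label spare plants for the phytoene desaturase construct, because their bleaching will show when to sample.
4. Inject the cotyledons at the usual OD600 0.8–1.0, which remains appropriate for established seedlings.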